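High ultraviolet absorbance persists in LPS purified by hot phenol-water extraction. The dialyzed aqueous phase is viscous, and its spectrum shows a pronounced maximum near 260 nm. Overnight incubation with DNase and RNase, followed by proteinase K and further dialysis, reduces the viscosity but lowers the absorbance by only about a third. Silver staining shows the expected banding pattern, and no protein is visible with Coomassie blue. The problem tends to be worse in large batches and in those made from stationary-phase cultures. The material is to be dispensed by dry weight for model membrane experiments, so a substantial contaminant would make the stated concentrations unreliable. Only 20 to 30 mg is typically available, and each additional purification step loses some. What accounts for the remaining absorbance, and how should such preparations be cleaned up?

The absorbance is almost certainly residual nucleic acid. A few cuts reduce viscosity, but the fragments still absorb and dialyze poorly. Phenol would peak nearer 270 nm.

- Redigest at 2 to 5 mg/mL with Benzonase (50 U/mL) in Tris, pH 8, with 2 mM magnesium chloride overnight at 37 °C, then add proteinase K.
- Pellet the LPS at 100,000 × g for 4 hours, leaving the fragments in solution. Wash once with water and lyophilize, keeping the supernatants until recovery is confirmed.
- Without an ultracentrifuge, wash on a 100 kDa ultrafilter with 0.5 M NaCl, then water.

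Aim for a scatter-corrected A260 below 0.2 at 1 mg/mL, roughly 1% nucleic acid. For future large batches, scale the enzymes to cell mass and harvest earlier.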